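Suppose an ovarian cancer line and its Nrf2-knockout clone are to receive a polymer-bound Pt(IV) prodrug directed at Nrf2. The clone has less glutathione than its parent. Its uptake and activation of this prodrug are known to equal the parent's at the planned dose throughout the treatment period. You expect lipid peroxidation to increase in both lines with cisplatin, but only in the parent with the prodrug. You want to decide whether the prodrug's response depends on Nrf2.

Question 1. Why does the clone's equal uptake and activation matter so much?

It removes lower exposure as an explanation. Pt(IV) must be reduced before it acts, and Nrf2 regulates reductants. Where exposure is unknown, a vanished response, of the kind seen in liver cancer knockouts, could simply mean less active drug. Here that possibility is already excluded for the dose and period in question.

Question 2. Does the lower glutathione reopen the issue?

It does not. Glutathione content cannot establish how fast the prodrug is activated, because reduction in living cells can rely on protein cysteines. Direct knowledge of activation takes precedence, and no dose adjustment is called for.

Question 3. How should you run and interpret the experiment?

Proceed with vehicle, prodrug and cisplatin in both lines, giving baselines as well as fold changes. Cisplatin results in such knockouts are not uniform across labs, so verify that yours responds. Then take the expected loss of the prodrug response at face value, as support for Nrf2 dependence.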